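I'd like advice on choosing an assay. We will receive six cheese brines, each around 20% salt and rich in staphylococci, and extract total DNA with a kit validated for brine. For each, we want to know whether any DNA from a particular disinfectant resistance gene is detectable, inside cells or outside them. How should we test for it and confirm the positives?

The obvious pairing, PCR followed by sequencing of its product, makes both results depend on one step, and such results can share a bias. X-ray readings from different spots on a leaf can agree about a metal's chemistry yet misrepresent the whole, possibly because only metal-rich spots are readable.

With bacterial isolates, a mere trace of template produces a repeatable, correctly sequenced band, and noncarriers get called carriers. But that mistake requires a claim about who owns the gene. You are counting any of its DNA in the brine, so a trace there is a true positive.

Use endpoint PCR with your usual positive control and blanks, Sanger-sequence the bands, and report which brines contain the sequence.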